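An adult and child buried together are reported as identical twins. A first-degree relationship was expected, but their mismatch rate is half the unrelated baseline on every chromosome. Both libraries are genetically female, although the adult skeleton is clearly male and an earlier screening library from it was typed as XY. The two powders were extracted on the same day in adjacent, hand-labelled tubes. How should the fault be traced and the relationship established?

Most likely both libraries contain the child's DNA, because one powder or extract was used twice. Half the baseline is what one person sampled twice gives, and a simple swap would still leave one male. Withdraw the twin call, then work through the following.

1. Compare the earlier XY library with both new ones, using mismatch rates and mitochondrial haplotypes as coverage allows. It should be a different person.
2. Check sample sheets, indexes and BAM merges, rerunning from raw reads, since a file error needs no bench work.
3. If the files are sound, screen new libraries from both extracts and re-extract the leftover powders. An XY adult extract places the fault at library preparation or later, an XX extract from XY powder implicates extraction, and XX powder points to sampling or labelling.
4. Check that the sampled bone belongs to the adult, and search the batch for his DNA under another name.

For the relationship, resample securely attributed elements from both skeletons on separate days. If that is impossible, deepen the XY library and use verified child material. First-degree relatives should give about 0.75 of the baseline. Father and daughter share one chromosome copy throughout and usually differ in mitochondrial haplotype, whereas siblings share zero, one or two copies, which KIN can distinguish.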